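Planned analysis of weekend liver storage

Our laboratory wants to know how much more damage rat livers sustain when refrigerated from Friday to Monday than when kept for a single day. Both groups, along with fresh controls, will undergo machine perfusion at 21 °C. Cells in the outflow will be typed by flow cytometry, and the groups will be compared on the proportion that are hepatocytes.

Intact hepatocytes enter the outflow early after moderate cold injury but late after severe injury. The first effluent could therefore score weekend livers severalfold below one-day livers, inverting the true order.

We will instead grade the perfusate accumulated throughout recirculation. After diverting 100 ml, we will recirculate about 400 ml for three hours, mix it, and sample before flushing. The score is 100 × hepatocytes / all whole nucleated cells. Because supporting evidence is sparse, we will rank only groups and check their order against aspartate aminotransferase release.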